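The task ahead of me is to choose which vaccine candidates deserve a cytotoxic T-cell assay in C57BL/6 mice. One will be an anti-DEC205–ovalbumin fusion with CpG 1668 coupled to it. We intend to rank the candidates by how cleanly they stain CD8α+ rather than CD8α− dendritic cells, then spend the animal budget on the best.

That ranking would throw away a useful candidate. Fusing the antigen avoids the binding that coupled OVA257–264 causes, but attached CpG binds dendritic cells by its own route, so I expect both subsets to stain. Even so, targeting improves priming by this very construct. Neither staining nor uptake reliably tells me which vaccine will prime well.

I need an isotype fusion with matching ovalbumin and CpG, given at the same dose and site. I'll keep the candidate, measure cytotoxic responses to both, and credit targeting only with its advantage over that control.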